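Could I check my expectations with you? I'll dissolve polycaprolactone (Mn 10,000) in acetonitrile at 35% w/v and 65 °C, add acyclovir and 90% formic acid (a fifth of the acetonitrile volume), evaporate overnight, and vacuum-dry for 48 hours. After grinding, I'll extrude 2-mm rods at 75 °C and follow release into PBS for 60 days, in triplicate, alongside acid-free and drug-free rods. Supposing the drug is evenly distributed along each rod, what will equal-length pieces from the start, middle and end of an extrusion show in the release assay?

A polycaprolactone chain first spends time in warm acetonitrile, and then meets roughly 4 M formic acid and about 1 M water. Its ester bonds can be cleaved under those conditions, fastest while the mixture is hot and more slowly during overnight evaporation. With only about 90 ester bonds per chain, cutting 1% of them would nearly halve Mn. Some shortening is therefore plausible, and it could contribute to a difference between acid-treated and acid-free rods. However, every chain in a batch shares that bath, and grinding then mixes material from all parts of the dried mass. The damage has no way to sort itself by position along the rod.

The histories diverge only in the extruder, where a chain leaving last spends longer at 75 °C than one leaving first. To create a gradient, those extra minutes or tens of minutes would have to cause substantial further cleavage. By then, evaporation and 48 hours under vacuum should have removed most of the volatile acid and water. The melt is only about 15 °C above its melting point and far below the temperatures at which it decomposes, so little additional change is likely. Acyclovir is also stable at this temperature and remains mostly as dispersed solid.

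After extrusion, each piece cools and crystallises in much the same way. In PBS, a drug molecule waits for water to reach it, dissolves, and diffuses out through pores and amorphous polymer. Hydrolysis of the matrix is slow over 60 days, and pieces of equal length and diameter offer the same drug load, surface area and escape distance.

The start, middle and end pieces should therefore give essentially the same cumulative release curves, within ordinary scatter, most likely with an early burst followed by a slowing release. Any acid-induced shortening would shift all three curves together.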